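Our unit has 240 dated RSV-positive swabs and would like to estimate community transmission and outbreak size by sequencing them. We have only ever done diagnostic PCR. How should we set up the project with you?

I'd start with a pilot of 24 swabs, sequenced by a public health or university laboratory that already runs RSV. I can help with sample selection, scripts, model setup and interpretation, while you and that laboratory handle the bench work and run the analyses.

Sequences can reveal introductions, clusters and epidemic growth. Outbreak size is much harder, and needs outside information on the fraction of infections you sampled.

- Build a spreadsheet with coded ID, collection date, Ct, subtype, age band, broad location, reason for testing and storage history. Flag repeat patients and household or ward clusters, and gather weekly test and positive counts.
- Confirm ethics and data sharing approval, and keep patient identifiers out of anything you share with me.
- Keep samples at minus 80 °C and avoid repeated thawing. Those with Ct below about 30 usually sequence best.
- Request tiled amplicon whole genomes for RSV A and B, with negative controls. Span your Ct range in the pilot, aiming for 90% genome coverage at 20-fold depth or better, then use the results to set your cutoff for the rest.
- Check genomes in Nextclade and build separate A and B trees in IQ-TREE, adding public sequences from the same period to distinguish introductions from local spread.
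- Check temporal signal in TempEst, then fit a birth-death skyline model in BEAST2 to the larger local clusters. A single season will probably need a published clock rate as a prior, and you must supply an infectious period.

Allow roughly four to six months, and have a phylodynamics collaborator review the model. Nanopore sequencing in your unit makes sense if you want ongoing surveillance. Sequencing only the G gene is cheaper, but resolves transmission poorly.

Before spending anything, plot your swabs by week and source. If most came from admitted infants, plan to report introductions and growth, with size given as a range under different sampling assumptions.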